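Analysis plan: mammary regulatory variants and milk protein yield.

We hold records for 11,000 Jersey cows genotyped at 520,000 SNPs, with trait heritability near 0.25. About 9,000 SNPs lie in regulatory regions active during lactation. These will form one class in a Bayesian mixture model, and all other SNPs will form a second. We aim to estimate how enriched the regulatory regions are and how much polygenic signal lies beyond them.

BayesRC can assign small effects to unannotated SNPs in linkage disequilibrium (LD) with annotated causal variants. Even a complete annotation may leave hundreds or thousands of effects outside, while the overall total looks reasonable. Our interpretation will therefore rest chiefly on step 2.

1. We will run several independent chains and tabulate mean counts by class and mixture component. Agreement checks convergence, but all chains may leak alike.

2. We will simulate phenotypes on these cows' genotypes at heritability 0.25, retaining the sample size and both classes. We will place 0%, 10%, 25%, 50% and 75% of causal variants outside the regulatory class, refit replicates, and report every scenario that reproduces our table. A match at 0% would mean that the counts cannot establish an outside contribution, without proving that none exists.

3. We will calculate enrichment as (non-zero count inside / 9,000) divided by (non-zero count outside / 511,000). This ratio is probably conservative.

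4. We will discount small outside effects only if step 2 shows substantial leakage, since they may be real. We will also sum inclusion probabilities in 50 kb windows. Well-supported large outside effects in weak LD with the annotation will count as stronger evidence of missed loci.

5. We will approximate variance shares by weighting small, medium and large counts by 0.0001, 0.001 and 0.01, then dividing each class's sum by the total. Severe leakage can misplace roughly a fifth to a third of the variance, but we will discount the outside share only if our simulations justify it.

6. We will compare accuracy in held-out cows against a model without classes, recognising that real enrichment need not improve prediction.

These rough leakage sizes rest on simulations with long-range LD, genotyped causal variants and effects drawn from the model's own mixture. We will not use them as correction factors.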